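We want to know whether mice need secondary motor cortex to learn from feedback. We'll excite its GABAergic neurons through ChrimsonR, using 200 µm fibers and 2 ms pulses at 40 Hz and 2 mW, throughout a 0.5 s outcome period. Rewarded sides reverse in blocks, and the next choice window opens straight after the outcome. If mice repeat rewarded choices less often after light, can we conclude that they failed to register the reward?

Not yet, because your readout comes immediately after your intervention. Neural activity needn't resume when the stimulus suppressing it stops, and recovery can be far slower than channel and synaptic decay would suggest. Whatever happens next may then be disrupted directly.

Your mice could register the reward perfectly well and then make their choice with a cortex that is still inhibited. You would report a learning deficit when the trouble lay in choosing.

With ChrimsonR in cortical GABAergic neurons, 40 Hz can be about four times the rate required, and fast trains can leave inhibition after the light ends. Nobody knows why, and the evidence is limited, so measure it in awake mice with the same expression time as your cohort. Start at 10 Hz, keeping 2 ms and 2 mW, and test rates on either side, recording several seconds of recovery. Use the lowest that silences almost completely. Attribute the deficit to the outcome period only if firing returns early enough to leave the choice window essentially untouched.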